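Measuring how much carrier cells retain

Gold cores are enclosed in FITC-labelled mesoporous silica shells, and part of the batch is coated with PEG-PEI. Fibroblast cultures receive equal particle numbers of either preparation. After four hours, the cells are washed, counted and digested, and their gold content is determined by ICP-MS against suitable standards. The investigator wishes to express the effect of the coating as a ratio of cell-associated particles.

The measured quantity is gold, and both preparations have the same cores. Had the comparison relied on fluorescein, PEG-PEI could have dimmed the coated particles substantially, and intracellular pH would have altered their brightness again, ruling out a numerical uptake ratio. Neither effect changes the gold in a particle.

The usual calculation therefore holds. Subtract the untreated-cell background, express gold per cell, and divide the coated value by the uncoated value. The result is the ratio of cell-associated particles, including both those internalised and those still attached to the surface.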